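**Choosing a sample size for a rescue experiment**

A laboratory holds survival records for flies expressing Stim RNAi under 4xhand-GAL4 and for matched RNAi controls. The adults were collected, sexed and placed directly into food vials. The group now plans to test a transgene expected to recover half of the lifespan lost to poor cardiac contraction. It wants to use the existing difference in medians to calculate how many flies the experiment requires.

The driver is derived from hand, which is expressed in the wing hearts as well as the heart. Probably for this reason, these knockdown flies have damaged wings, which may trap them in their vials. The recorded deficit may therefore be about 2.5 times the cardiac one. Because sample size scales roughly with the inverse square of the effect, using it could leave the experiment several times too small.

The effect must be measured again before power is calculated. Remove both wings from all knockdown and control adults on the day of eclosion, with matched anesthesia. Follow at least three independent cohorts of about 30 per genotype at 25 °C, scoring at transfers every three days. Then use Kaplan–Meier medians to calculate the target:

Expected rescue = 0.5 × (wingless control median − wingless knockdown median).

Base the sample size on this value and the wingless cohorts' variability, and clip the rescue experiment too. Check the deficit against tinC-GAL4, which does not harm wings. Simply dividing the old figure by 2.5 is unsafe, because that ratio has only limited support.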